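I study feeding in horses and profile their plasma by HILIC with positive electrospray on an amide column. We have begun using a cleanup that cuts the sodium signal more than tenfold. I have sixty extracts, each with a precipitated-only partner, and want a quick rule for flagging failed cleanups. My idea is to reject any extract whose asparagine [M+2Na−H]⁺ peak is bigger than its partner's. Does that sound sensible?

Best answer: That rule could discard your successful cleanups. Judge sodium removal from the formate cluster at m/z 226.95 instead, and see whether asparagine elutes after its apex. If so, the adduct may well grow. The likely reason is that abundant sodium was stifling ionization, whereas the leftover amount is still enough to make adducts. Shrinking adducts are expected only among the earliest, least polar amino acids, such as leucine. The evidence is slim and may not transfer to horses, so check a few pairs by infusing labelled asparagine after the column to compare suppression.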